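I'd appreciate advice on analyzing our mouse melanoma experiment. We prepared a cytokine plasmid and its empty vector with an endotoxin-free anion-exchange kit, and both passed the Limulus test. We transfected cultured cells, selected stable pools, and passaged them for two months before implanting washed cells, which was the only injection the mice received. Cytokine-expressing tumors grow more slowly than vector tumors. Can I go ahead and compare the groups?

Go ahead, using the empty-vector pool as your comparator. Bacterial stimulants missed by Limulus testing are a concern when the plasmid preparation itself is injected into or around tumors, which is when Triton X-114 repurification is useful. Your preparations touched only cultured cells, and two months of passaging will have diluted away any carryover. Fit log tumor volume with a mixed model that accounts for repeated measurements of each mouse, and test the group-by-time interaction. As usual, confirm the finding with independently derived pools.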